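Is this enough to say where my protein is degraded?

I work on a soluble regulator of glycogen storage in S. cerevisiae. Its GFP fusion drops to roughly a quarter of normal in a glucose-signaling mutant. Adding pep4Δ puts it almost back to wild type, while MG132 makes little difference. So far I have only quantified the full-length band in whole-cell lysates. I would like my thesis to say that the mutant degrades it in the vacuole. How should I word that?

Writing "degraded in the vacuole" now would turn a requirement for Pep4 into a location you haven't observed. A protein can return to nearly normal levels in pep4Δ cells while remaining cytoplasmic. One possibility is that losing vacuolar proteolysis disturbs amino acid pools and TORC1, switching off a phosphorylation that destabilizes the protein. That idea hasn't been tested, and how often it applies is unknown, but a soluble, nutrient-regulated protein deserves these checks.

1. Start at the microscope, which will tell you the most. Label vacuoles with CMAC in wild type, your mutant, pep4Δ and the double. Measure vacuolar and cytoplasmic GFP separately. If the vacuole was digesting your protein, the spared material should collect there.

2. Look for leftovers in the mutant that still has Pep4. GFP is hard for the vacuole to digest, so delivery should leave a fluorescent lumen and a band around 27 kDa. Calculate free GFP / (free GFP + full-length fusion), which should go up in your mutant and down in the double. Mup1-GFP after methionine addition is a handy positive control.

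3. Run each strain's extract with and without phosphatase. If pep4Δ leaves your protein less phosphorylated, suspect that you have removed the trigger for degradation.

4. Plot per-cell intensities from several independent cultures. Your lysates could be blending rescued and unrescued cells.

5. Show that your MG132 treatment stabilizes a known proteasome substrate. Then do a cycloheximide chase in the double mutant, and block both pathways if decay continues. Compare untreated levels too, as cycloheximide stimulates TORC1.

Vacuolar accumulation plus Pep4-dependent GFP release earns the sentence you want. With cytoplasmic rescue, say that loss depends on vacuolar proteases, perhaps indirectly, at an undetermined site. For today, write: "Depletion requires Pep4 and responds little to MG132, which could reflect either vacuolar degradation or an indirect influence of the vacuole on stability."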